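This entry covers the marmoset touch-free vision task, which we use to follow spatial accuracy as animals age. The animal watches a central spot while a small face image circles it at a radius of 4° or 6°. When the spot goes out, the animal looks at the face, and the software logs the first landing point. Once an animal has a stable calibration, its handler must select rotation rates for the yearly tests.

1. Set a minimum gain, defined as saccade amplitude over radius. Our default is 0.85. Tracking ability is a poor guide, because human saccades land well inside orbits that attention follows easily.

2. Turn that gain g into a speed limit with v = −100 ln[(g − 0.39)/0.56], about 20°/s by default. We use degrees per second because undershoot seems to follow speed along the path.

3. Divide by 2π times the radius, since wider circles cover more distance per turn. Begin with limits of 0.80 rev/s at 4° and 0.53 at 6°.

4. Measure gain at rest and on both sides of each limit, then refit and reset the limits. The formula comes from sparse human evidence, and marmosets may differ in both baseline gain and scaling.

5. Remove the face at saccade onset to limit adaptation, and log short saccades even when unrewarded. Saving only hits makes any speed look acceptable.

6. Report amplitude and direction separately. An inward landing may reflect saccade programming, so it does not show that an ageing animal misperceives position.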